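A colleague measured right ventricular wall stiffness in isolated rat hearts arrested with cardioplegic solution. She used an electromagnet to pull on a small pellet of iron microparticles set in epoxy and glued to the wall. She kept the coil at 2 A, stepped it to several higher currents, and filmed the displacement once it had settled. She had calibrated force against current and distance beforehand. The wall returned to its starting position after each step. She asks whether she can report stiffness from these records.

Most people would first plot added force against added displacement and fit the slope, and that is the right analysis here.

A standing current would be a concern if she were trying to evoke beats with free particles inside the ventricle. In that setting, the field has to be absent for most of each cycle, even at the cost of some washout, because the particles seem to need to loosen before delivering another impact. Her particles form a solid pellet bonded to the tissue, and she is measuring settled deflection in an arrested heart. Nothing in that measurement depends on release or impact. The 2 A baseline simply provides a reproducible preload.

She should convert each current to force at the measured pellet distance, subtract the baseline force, and fit those increments against displacement from the baseline position over the linear range. The slope is the local stiffness at that preload, and she should report both. The return to the starting position argues against slippage or appreciable creep. She can use the records as they are.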